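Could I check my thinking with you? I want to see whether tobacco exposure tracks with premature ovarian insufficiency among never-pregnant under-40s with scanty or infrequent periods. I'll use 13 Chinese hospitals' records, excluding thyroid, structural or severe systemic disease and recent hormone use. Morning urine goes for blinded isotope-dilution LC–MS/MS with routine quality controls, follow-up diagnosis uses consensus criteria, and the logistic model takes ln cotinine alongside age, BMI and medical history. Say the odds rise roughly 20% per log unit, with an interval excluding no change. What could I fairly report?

Cotinine is nicotine's main metabolite and has a half-life of roughly 16–20 hours, so morning urine reflects the past few days' exposure, active or passive. Isotope dilution corrects for recovery and matrix effects, and blinding keeps the assay independent of diagnosis.

Exposure wasn't randomised, so could the more exposed women simply be older, or differ in BMI or medical history? They could, but those variables are already in your model, and the estimate compares women who are alike on them. They would have to be badly recorded or modelled to produce the association, and nothing here suggests that.

So you can report that, among never-pregnant women under 40 attending these hospitals with scanty or infrequent periods, higher urinary cotinine was associated with greater odds of premature ovarian insufficiency after adjustment for age, BMI and medical history. Give the odds ratio of about 1.2 with its confidence interval, and explain that one natural-log unit is a 2.7-fold rise in cotinine, making it roughly 13% higher odds per doubling. That observational association answers the question you set.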